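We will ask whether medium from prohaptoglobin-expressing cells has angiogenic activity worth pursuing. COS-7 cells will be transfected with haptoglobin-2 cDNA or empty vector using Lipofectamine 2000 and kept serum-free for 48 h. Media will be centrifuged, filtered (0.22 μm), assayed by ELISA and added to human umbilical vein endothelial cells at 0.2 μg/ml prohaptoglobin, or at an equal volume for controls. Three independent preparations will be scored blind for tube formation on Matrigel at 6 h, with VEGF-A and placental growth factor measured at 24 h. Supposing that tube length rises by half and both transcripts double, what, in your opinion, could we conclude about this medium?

Several things reach the endothelial cells besides prohaptoglobin. Residual Lipofectamine, plasmid DNA and any endotoxin can pass through the filter and affect these cells, while serum starvation releases stress products from COS-7 cells. However, the empty-vector medium shares these exposures and is added at equal volume. Producing a 50% difference would require a substantial, consistent imbalance across three preparations, which is unlikely with comparable plasmid quality and cell viability. Filter adsorption would tend to reduce activity, and the dose is measured afterwards. Matrigel supplies growth factors, but equally to both groups.

Overexpressing a secreted protein could also make COS-7 cells release other factors that the empty-vector cells do not. This is plausible, and potent growth factors could account for much of the response at low concentrations. It would matter if the claim were that prohaptoglobin itself acts on the endothelium. The question here concerns the medium, however, and any such factors are part of its activity.

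The results would therefore support the conclusion that medium from prohaptoglobin-expressing cells has pro-angiogenic activity in vitro relative to control medium, and is worth pursuing. Longer tube networks and doubled VEGF-A and placental growth factor transcripts agree in direction, although transcripts at 24 hours do not show that those factors caused the tubes at 6 hours. The next step is to immunodeplete prohaptoglobin and add back purified protein to identify the active component, followed by a sprouting assay.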